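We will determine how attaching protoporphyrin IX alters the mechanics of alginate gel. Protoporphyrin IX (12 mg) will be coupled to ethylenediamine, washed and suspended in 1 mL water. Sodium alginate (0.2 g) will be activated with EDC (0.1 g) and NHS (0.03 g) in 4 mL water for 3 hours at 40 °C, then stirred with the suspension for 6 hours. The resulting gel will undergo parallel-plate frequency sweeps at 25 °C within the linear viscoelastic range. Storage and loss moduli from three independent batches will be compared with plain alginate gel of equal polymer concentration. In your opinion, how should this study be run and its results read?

EDC and NHS convert alginate carboxyl groups into active esters that react with amines. Activated groups can also form ester links with alginate's own hydroxyls, or become N-acylurea adducts that reduce the polymer's charge. Both can alter the moduli without any porphyrin.

Could those reactions rival the intended one? The recipe contains roughly 1 mmol of carboxyl groups, 0.5 mmol of EDC and only 0.02 mmol of porphyrin. EDC is thus in about 25-fold excess over porphyrin, and it has three hours with concentrated alginate before any amine arrives. Much will hydrolyse, but if even a few percent formed cross-links, they would be about as numerous as the attached porphyrins. Plain alginate receives none of this treatment, so the planned comparison cannot isolate the porphyrin's effect.

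The study needs three batches of a sham gel, given the same EDC, NHS, heating and stirring, with 1 mL of water replacing the suspension. Match final polymer concentration, pH and resting time, and wash the modified porphyrin thoroughly, since leftover ethylenediamine is itself a cross-linker.

Compare storage modulus, loss modulus and their ratio across frequencies, treating each batch as one replicate. Sham versus plain alginate measures the effect of processing, while conjugate versus sham measures the effect of adding the aminated porphyrin. If conjugate and sham stiffen equally, the coupling treatment explains the change. Only a reproducible difference between those two should be credited to the porphyrin derivative.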